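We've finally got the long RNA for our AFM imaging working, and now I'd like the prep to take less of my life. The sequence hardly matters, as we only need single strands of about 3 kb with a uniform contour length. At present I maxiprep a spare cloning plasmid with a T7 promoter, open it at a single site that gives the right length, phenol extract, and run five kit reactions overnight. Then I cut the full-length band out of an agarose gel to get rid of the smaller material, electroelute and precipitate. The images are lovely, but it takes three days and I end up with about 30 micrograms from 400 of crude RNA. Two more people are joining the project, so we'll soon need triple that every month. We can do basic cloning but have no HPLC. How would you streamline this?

I'd work on dropping the gel extraction, which probably costs most of your time and RNA. Recovering even a quarter of your crude yield would meet the new demand.

Check your plasmid map first. Your 3 kb probably crosses the replication origin, and pUC-type origins can stop a large share of T7 polymerases. This may vary with orientation and conditions, so run DNase-treated crude RNA on a denaturing gel and look for a band matching the distance from the promoter to somewhere within the origin.

If it's there, change the template, since any sequence will do. Amplify three or four origin-free 3 kb stretches, from lambda for example, with a T7 promoter on the forward primer. These may have their own stops, so clone whichever transcribes most cleanly, using a vector with no other T7 promoter, and cut right after the insert.

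Then simplify the prep:

- Transcribe for two to three hours, since overnight incubation gives RNA longer to break down. Use fully cut template with blunt ends or 5′ overhangs.
- Treat with DNase, add LiCl to 2.5 M, chill for 30 minutes at minus 20, spin and wash with 70% ethanol. This removes nucleotides and short abortive products, though long fragments remain.
- Linearize a whole maxiprep at once and freeze aliquots.

Try one reaction this way and compare its contour lengths with your gel-purified stock. If smaller material persists, run another gel. A smear suggests degradation, so use fresh reagents and RNase inhibitor. Discrete bands suggest that T7 is stopping at other sequences. If no template is clean enough, encode a 30 nt poly(A) tail and capture on oligo(dT), which leaves prematurely terminated transcripts behind.

Then make several months' supply in one day and store single-use aliquots at minus 80.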